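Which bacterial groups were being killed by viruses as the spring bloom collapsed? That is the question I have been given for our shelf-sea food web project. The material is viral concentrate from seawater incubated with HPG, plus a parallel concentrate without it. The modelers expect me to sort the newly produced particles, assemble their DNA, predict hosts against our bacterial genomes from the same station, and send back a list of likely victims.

My host list can only include viruses that crossed the sorting gate. Virions are barely detectable, so a routine 30-minute click might lose the dim ones, and their hosts would then appear untouched. Deeper sequencing cannot restore particles I never collected.

I'll therefore click for six hours without oxygen, which can brighten virions, lower background and still leave amplifiable DNA. Using argon-bubbled solutions, I'll bring each washed concentrate to about 250 µL with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM each of aminoguanidine and fresh ascorbate, and merely 0.1 µM AF647-picolyl-azide. Tubes stay shut, almost full and dark at room temperature.

After washing and SYBR Gold staining, I'll refrigerate them and sort within 12 hours, gating above the identically clicked control. Lysis, multiple displacement amplification, sequencing and host matching follow.

Six hours is only a working default, so aliquots clicked for 30 minutes will show whether this water needs it. My report must say that a missing host is not proof of no infection, especially since RNA viruses and genomes under 10 kb are poorly recovered.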